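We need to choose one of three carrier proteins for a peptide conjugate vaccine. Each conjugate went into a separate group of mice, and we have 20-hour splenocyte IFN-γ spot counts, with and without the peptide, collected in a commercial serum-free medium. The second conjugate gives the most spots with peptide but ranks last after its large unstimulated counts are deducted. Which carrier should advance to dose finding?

Derive the ranking from what makes a spot. Let S count spontaneous secretors, M cells responding only to medium, P those responding only to peptide, and D those responding to either. Approximately:

No peptide = S + M + D.

With peptide = S + M + D + P.

Subtraction leaves P, although recall is P + D. Because M and D depend on priming, one conjugate alone can be penalized. Test every animal's cells in both commercial medium and protein-free base RPMI, for at most 24 hours. If only RPMI gives low background and recall survives, rank all carriers by their RPMI differences.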